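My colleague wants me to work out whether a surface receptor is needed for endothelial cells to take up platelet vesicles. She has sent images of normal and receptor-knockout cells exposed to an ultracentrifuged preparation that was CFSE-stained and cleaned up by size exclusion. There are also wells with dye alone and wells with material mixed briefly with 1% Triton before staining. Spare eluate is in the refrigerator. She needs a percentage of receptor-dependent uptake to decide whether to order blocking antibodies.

CFSE marks protein, and a sizing column admits any sufficiently large particle to the vesicle fractions, so these spots need not be vesicles. A drop in the knockout could reflect reduced uptake of aggregates. The Triton wells may also be as bright as the untreated ones, and subtracting them could leave me dividing by almost zero.

For the normal cells, I will calculate 100 × (Triton − dye-only) / (untreated − dye-only), with a confidence interval across preparations, after confirming matched input and dosing volumes. Low dye-only values will not settle the particles' identity.

My priority is to send both spare eluates for particle counts, fluorescence readings, and electron microscopy. If bilayers survived, we should try more detergent solution for longer. If fluorescent particles lack bilayers, we should try gradient purification. Neither remedy is validated, and the evidence comes mostly from one tumor source, so we must recheck afterward.

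I can calculate receptor dependence as 100 × (1 − knockout/normal), using dye-corrected signals. While any high residual is unexplained, however, that percentage applies to cell-associated CFSE-labeled material and cannot justify antibodies aimed specifically at vesicle uptake.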